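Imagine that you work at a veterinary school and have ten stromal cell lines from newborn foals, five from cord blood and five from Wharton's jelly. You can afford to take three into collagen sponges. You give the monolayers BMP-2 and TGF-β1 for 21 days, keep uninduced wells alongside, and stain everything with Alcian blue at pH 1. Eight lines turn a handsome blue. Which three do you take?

You cannot tell me yet, because you have not seen where the blue is. A line that will make hardly any cartilage can look as dark as your best one, with all its colour inside the cells. Cartilage needs matrix laid down outside them.

So leave the extraction buffer on the shelf. Have someone code the wells, and examine them at 10× and 20×, switching between brightfield and phase contrast. Does the colour stop at each cell's outline, or does it fill the gaps? Call each field unstained, intracellular, extracellular or mixed. A dark clump stays unresolved unless you see matrix at its edge.

Now take the fraction of induced fields with blue matrix and subtract the fraction in the controls. Rank the lines that are reproducibly above zero. Blue cells alone earn nothing. If foal lines tie within replicate scatter, prefer cord blood.

This is a qualitative way to catch false positives, and it is unproven for ranking within one tissue. Check your choices with safranin O and type II collagen staining after 28 days in the sponges.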